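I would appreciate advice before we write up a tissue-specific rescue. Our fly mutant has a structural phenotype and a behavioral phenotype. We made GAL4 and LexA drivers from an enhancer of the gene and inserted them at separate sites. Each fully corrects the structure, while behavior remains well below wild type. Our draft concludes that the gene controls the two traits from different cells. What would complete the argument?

Find out whether the drivers cause the behavioral defect on their own. An enhancer fragment from the gene under study can disrupt one trait in otherwise normal flies, concealing even a complete rescue of it while another trait recovers. Your two drivers share that DNA, so they could simply be repeating one artifact.

1. Put each driver, without any effector, into flies with normal gene function. Keep the copy number used for rescue, and compare with background-matched flies lacking the driver. Score both traits, because sound structure says little about behavior.

2. Compare the two lines. If both produce the defect despite different activators and sites, suspect the fragment. Another enhancer in the same vector and site helps rule out the vector.

3. Plot rescued mutants beside driver-only flies as well as wild type. If the driver already performs poorly, weak rescue cannot support your conclusion.

4. Select a driver from an unrelated locus, ideally a sparse one, that reaches the candidate cells. Demonstrate the overlap with an endogenous reporter or intersectional label, and make sure this driver has no effect alone.

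5. Use it for rescue with your existing effector, and for knockdown, with the suspect fragment absent from every genotype. Full rescue together with a knockdown that mimics the mutant supports action in its cells. Establish which of them express the gene before crediting those shared with the old driver.

6. Review any intersection or subtraction experiments. Those containing an interfering fragment are usable only for anatomy and unaffected traits.

Should the original drivers prove normal, missing cells become more plausible, along with timing, dose, isoform and background. Evidence for this interference is narrow, and its frequency is unknown. If you find it, leave the mechanism open. Competition for transcription factors is untested, and reduced native expression should not be assumed, since the defect can persist with the gene supplied from a transgene.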